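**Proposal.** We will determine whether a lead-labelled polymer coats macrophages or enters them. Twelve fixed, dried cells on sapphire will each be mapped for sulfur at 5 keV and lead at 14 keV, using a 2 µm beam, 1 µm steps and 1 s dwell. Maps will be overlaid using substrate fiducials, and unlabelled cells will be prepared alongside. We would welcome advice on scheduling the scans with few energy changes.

**Review.** Stray lead from the preparation is the obvious objection, but your unlabelled cells will reveal any. My concern is that the overlay treats two visits to a specimen as if they were simultaneous. Imaging deposits energy, and if that reshapes the specimen between records, a change over time gets read as a difference in position.

At settings like yours, fixed, dried cells can shrink during the 5 keV scan. Dose is probably responsible, since a thin specimen absorbs the softer X-rays much more strongly. A polymer coat mapped after that scan could fall within the earlier outline and be scored as engulfed, even with the fiducials in perfect agreement. Experience elsewhere is mixed, so the proposal should include its own check.

Please specify that all twelve lead maps will be completed, with full spectra saved, before any 5 keV exposure. This needs only one energy change. Then focus and test dwell on spare cells, and collect the outlines as quickly as clarity allows. Photograph each cell at the start and end to compare its dimensions. After registration, compare the outline with a native element, such as zinc, in the 14 keV data. If the edges are more than about 2 µm apart, reduce the dose or use the boundary from the first scan or photograph.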